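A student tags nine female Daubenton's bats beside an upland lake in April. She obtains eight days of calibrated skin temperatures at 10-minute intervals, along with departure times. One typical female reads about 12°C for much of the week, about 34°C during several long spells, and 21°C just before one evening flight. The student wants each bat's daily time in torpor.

**1. Can departure readings or the mode represent normal temperature?**

Neither is safe here. Skin can stay cold for days and even at emergence, so both anchors lower the cutoff and hide torpor.

**2. What should she calculate instead?**

She should pool each bat's valid readings and subtract 3°C from their 80th percentile. Two or more consecutive readings below this count toward daily torpor.

**3. What must she check?**

The rule is physiologically unvalidated, so she should plot each percentile and confirm that it lies among warm readings. Otherwise, that bat's durations are only lower bounds.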